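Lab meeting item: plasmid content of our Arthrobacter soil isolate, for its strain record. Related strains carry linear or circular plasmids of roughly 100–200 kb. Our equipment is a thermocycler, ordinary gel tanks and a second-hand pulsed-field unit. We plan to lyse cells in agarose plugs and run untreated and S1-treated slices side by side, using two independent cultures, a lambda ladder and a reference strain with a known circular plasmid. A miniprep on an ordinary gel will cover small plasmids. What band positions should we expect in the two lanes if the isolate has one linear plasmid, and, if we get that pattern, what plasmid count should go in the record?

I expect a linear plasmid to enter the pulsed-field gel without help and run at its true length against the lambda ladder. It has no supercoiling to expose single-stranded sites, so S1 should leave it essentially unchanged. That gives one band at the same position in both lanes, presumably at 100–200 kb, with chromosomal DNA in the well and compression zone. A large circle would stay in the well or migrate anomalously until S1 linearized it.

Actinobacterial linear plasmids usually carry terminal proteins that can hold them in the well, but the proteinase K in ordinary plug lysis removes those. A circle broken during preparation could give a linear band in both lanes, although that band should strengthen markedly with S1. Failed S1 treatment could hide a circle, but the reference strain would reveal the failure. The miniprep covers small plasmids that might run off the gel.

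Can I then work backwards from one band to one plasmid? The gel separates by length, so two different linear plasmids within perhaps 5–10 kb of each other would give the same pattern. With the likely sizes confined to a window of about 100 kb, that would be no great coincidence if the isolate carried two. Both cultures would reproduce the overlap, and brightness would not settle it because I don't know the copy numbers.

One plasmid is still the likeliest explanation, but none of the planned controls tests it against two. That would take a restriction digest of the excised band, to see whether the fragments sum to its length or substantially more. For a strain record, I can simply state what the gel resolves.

Does it at least resolve whether a circle is present? I would recognize one by a new band appearing after S1, which only works if that position is empty beforehand. A circle about as long as the linear plasmid could sit unseen in the untreated well, then open and run into the existing band. Since relatives carry both forms over the same size range, that is a realistic combination. The reference strain would only confirm that S1 worked, and digesting the band from the untreated lane would miss the circle entirely. Extra brightness after S1 might raise suspicion, but with unknown copy numbers and imperfectly matched slices, similar brightness would not exclude it.

I'll go ahead with the planned run, expecting one band at the same position in both lanes. If that is what appears, the entry will read "at least one plasmid, approximately X kb, probably linear; a second of similar size, circular or linear, cannot be excluded." I would give an exact number only once a validated assembly accounts for every replicon.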